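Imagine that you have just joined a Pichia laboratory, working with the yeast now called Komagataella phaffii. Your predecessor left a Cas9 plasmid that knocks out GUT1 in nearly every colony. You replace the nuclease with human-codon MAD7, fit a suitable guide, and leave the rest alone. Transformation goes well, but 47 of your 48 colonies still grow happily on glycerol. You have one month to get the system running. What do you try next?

Most of you would order more guides. First, though, look at what you left on the end of the protein. That SV40 nuclear localization signal is fine for Cas9, yet with MAD7 in this host it usually yields next to nothing. New guides are unlikely to rescue it.

Take it off, and fuse the signal from the yeast's own Set7 protein to full-length MAD7, in frame, with the stop codon after the signal.

Now, is your gene good enough because its label says human-optimized? You cannot tell. With Set7, one such gene may edit a minority of colonies and another nearly all, although they encode the same protein. You choose the DNA sequence and the signal together. Copy a proven pair exactly, or build several versions and compare them. Switching to Pichia codons is no safe shortcut, since those genes can fail with Set7.

Then repeat your glycerol test on 40–70 random colonies and sequence a few. This advice rests largely on one locus and one vector, so your plates get the last word.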